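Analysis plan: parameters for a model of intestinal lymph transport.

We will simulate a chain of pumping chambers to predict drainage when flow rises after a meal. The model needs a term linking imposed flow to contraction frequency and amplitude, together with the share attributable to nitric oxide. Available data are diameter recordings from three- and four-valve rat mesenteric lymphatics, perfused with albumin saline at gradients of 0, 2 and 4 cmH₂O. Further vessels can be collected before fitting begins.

The existing recordings will not determine the flow term. Long segments rarely show inhibition under these conditions even when healthy, so fitting them would probably set sensitivity near zero and overpredict pumping during flow.

Primary estimates will come from new, unsupplemented two-valve segments, which usually respond. Frequency and amplitude at inlet/outlet pressures of 4/2 and 5/1 cmH₂O will be divided by their values at 3/3. Vessels must recover at least 75% of baseline amplitude within ten minutes.

The nitric oxide share will be estimated from the paired loss of inhibition after 20–30 minutes in 100 µM bath L-NAME.

Separate long segments will receive 1 mM luminal L-arginine, which is expected to make most responsive. They will inform an enhanced-signalling scenario only. They will not contribute to blockade estimates, because arginine often overcomes L-NAME and would make the nitric oxide share appear too small.

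Low shear is an inferred explanation for the length effect, based on sparse evidence. We will therefore measure flow Q and calculate shear as 32μQ/(πD³), using viscosity μ and internal diameter D.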